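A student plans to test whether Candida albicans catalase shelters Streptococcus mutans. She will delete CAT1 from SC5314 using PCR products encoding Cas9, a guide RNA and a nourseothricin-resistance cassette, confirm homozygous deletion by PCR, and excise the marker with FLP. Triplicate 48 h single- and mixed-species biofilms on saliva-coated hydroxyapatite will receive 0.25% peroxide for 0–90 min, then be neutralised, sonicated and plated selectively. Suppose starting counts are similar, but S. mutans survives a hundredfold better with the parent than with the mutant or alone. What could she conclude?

My first question is whether the editing method suits this organism. PCR cassette replacement grew up in baker's yeast, where it relies on efficient homologous recombination, often a single gene copy, and a reasonably stable genome. Candida albicans is diploid, recombines less obligingly and reads CUG differently. But transient Cas9 with a recyclable nourseothricin marker is an established Candida adaptation, with cutting to help replace both alleles, and she confirms homozygous deletion.

Genome stability is the property I trust least. Transformation and marker excision can cause aneuploidy or loss of heterozygosity, which a local PCR would miss, and these can alter stress tolerance. How much would they have to do here? An accidental change would have to erase essentially all of a hundredfold protection of another species, while leaving starting counts similar, and losing catalase would have to matter little. That seems unlikely. CAT1 encodes the fungus's only catalase, S. mutans has none, and 0.25% peroxide is roughly 74 mM, a load that catalase handles far better than peroxidases dependent on cellular reductant. The intended deletion predicts exactly this result.

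I also wonder whether the parent simply provides more physical cover. Similar counts don't guarantee identical architecture, but peroxide is small and diffuses readily through matrix unless something consumes it. Since the mutant's presence gives no more protection than having no fungus, bulk shelter is a poor explanation.

I think she can reasonably conclude that C. albicans protects S. mutans from peroxide in these biofilms through a CAT1-dependent mechanism, most likely by breaking it down nearby. Restoring CAT1 or testing an independent deletion would firm up the attribution, and I would expect either to confirm it. Her conclusion applies to this model and dose, with protection in the mouth still to be shown.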